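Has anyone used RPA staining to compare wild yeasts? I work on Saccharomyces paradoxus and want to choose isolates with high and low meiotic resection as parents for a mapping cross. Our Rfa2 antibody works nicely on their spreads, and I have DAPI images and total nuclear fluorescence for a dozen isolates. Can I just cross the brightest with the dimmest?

You might end up mapping RPA clumping. In S. cerevisiae, large clumps occupy DAPI-poor regions, become commoner with reduced Red1 and appear even without resection. Whether your isolates do this is uncertain, so overlay the channels first.

If clumps are present, count them separately and quantify only chromosomal foci and tracks, without discarding nuclei. Make rad50S derivatives of candidate parents, whose breaks go unresected, and check that their remaining signal is near baseline. If clumps are absent, skip the masking. Before crossing, confirm the resection difference physically on a hotspot Southern.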